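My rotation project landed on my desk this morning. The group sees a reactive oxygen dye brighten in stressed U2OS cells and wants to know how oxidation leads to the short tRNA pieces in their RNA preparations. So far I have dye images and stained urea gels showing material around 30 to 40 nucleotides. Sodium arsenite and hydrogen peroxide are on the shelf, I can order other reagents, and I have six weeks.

The amount of tRNA halves in a sample reflects two separate events. Cutting begins when RNases such as angiogenin escape the inhibitor RNH1. More halves persist when oxidation disables the ligase RTCB, probably because nicks go unrepaired.

Neither bottle on the shelf covers both. Peroxide disables RTCB without detectable RNase release, leaving few halves or none. Arsenite releases RNases without detectable RTCB inhibition, and its cleavage carries on despite the antioxidant N-acetylcysteine (NAC). That doesn't exclude all redox mechanisms, but it makes arsenite poor evidence for one. Menadione triggers both events and NAC wipes out its effect, so I am ordering menadione.

The central experiment is a 2-hour exposure to 100 µM menadione, followed by RNA extraction. Beside it I need vehicle, 5 mM NAC alone, and NAC with menadione. A second rescue with a non-thiol antioxidant will address the chance that NAC simply consumes the drug.

For cleavage, I'll use northern probes against 5′ tRNA-Gly-GCC and 5′ initiator tRNA-Met. For ligase failure, I'll look for unjoined pieces of precursor tRNA-Tyr, which can show up within 15 minutes.

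Release needs its own plates. These will express angiogenin with a C-terminal His tag for 48 hours before treatment. I'll immunoprecipitate the tag from cytoplasmic lysate and blot for both partners, looking for a drop in the ratio of RNH1 to angiogenin. Showing that the halves depend on angiogenin would take a knockdown as well, since its relatives also cut tRNA.

The shelf reagents can then separate the two events. I'll compare 500 µM arsenite, 1 mM peroxide, and both together for 2 hours, expecting the pair to exceed either alone.

Labs don't all agree on this picture, and its basis is one cell line at fixed doses. Week one therefore goes to checking induction and rescue in my own hands.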